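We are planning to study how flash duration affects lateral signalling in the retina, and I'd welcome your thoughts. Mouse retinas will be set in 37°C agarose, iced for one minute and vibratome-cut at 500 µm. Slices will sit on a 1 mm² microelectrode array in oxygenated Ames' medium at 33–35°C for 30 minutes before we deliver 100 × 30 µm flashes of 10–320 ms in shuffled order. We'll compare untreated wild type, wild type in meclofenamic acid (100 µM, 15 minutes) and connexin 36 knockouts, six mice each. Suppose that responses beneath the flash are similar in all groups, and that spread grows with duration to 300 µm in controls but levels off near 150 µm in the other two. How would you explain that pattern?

A spread of about 150 µm is roughly what dendritic fields and local chemical synapses could provide. Reaching 300 µm suggests an additional lateral route, and both of your interventions point to gap junctions. Meclofenamic acid has off-target effects and knockouts can develop differently, but those separate problems are unlikely to produce the same plateau while sparing the central response.

If that interpretation proved wrong despite good controls, I would look first at light delivery. At fixed intensity, your longest flash supplies 32 times as many photons as your shortest, so scattered light could activate distant photoreceptors. Both interventions impair connexin 36-dependent rod pathways and could remove responses to that dim halo, while strong central responses still looked alike. However, a simple loss of sensitivity should mainly shift growth in spread towards longer flashes. To give a true plateau, the halo would have to drive the sensitive rod pathways while staying below the threshold of the remaining pathways throughout the longer durations. That is possible, but requires a more particular combination of conditions than a loss of lateral coupling. Measuring the light profile at the tissue would check it.

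Cutting and chilling could also sever connections or weaken the tissue. Yet all groups share that preparation, the slices are thick and have time to recover, and the controls show that both tissue and array can support responses at 300 µm. Damage is therefore a poor explanation for the selective plateau.

I would interpret your pattern as a local response that does not need connexin 36, extending about 150 µm, plus a wider component recruited by longer flashes through connexin 36 gap junctions. Sustained input probably lets signals sum in coupled networks until more distant ganglion cells reach threshold. AII amacrine and ON cone bipolar networks are plausible contributors, although these data cannot locate the relevant junctions. Flashes matched for total photons would tell you whether recruitment depends on duration itself or on accumulated light.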